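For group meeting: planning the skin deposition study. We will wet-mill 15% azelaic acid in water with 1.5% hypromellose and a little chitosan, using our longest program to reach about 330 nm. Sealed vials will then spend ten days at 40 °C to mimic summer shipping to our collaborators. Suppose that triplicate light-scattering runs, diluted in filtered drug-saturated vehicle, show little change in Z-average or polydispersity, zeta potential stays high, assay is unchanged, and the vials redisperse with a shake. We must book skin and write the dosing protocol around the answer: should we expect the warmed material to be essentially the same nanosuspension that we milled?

My first thought is that steady size, high zeta potential and easy redispersion make aggregation unlikely. Unchanged assay argues against degradation, and dilution in saturated vehicle should keep particles from dissolving during measurement.

But those checks work best for nearly insoluble drugs, where little material travels through the water. Azelaic acid dissolves at roughly 2 g/L at room temperature and considerably more when warm. Ten days at 40 °C therefore allows substantial transfer from small crystals to large ones, and cooling deposits more. Surface charge does not prevent this, although hypromellose may slow it. Azelaic acid also has two crystal forms, and prolonged milling could leave strained or converted material that feeds the growth of more stable crystals.

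Would light scattering notice? It would if all the particles grew together. If a few instead became plates or needles tens of microns long, they could settle in the cuvette or be too scarce to register reliably, while the surviving fines still read about 330 nm. The assay would count both populations, and shaking would resuspend both. Every proposed result could thus hold after a meaningful share of the dose had left the nanoscale, which matters for dissolution and follicular entry.

So I would not expect equivalence on this evidence. I think hidden coarse crystals are a substantial risk, though I cannot predict their mass fraction. Before fixing the protocol, I would compare fresh and warmed, then cooled, samples undiluted under polarized light, and assay the drug that settles in a gentle spin chosen to leave the fresh nanoparticles suspended. I would book the skin around freshly milled material and admit the warmed vials only if both comparisons agree.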